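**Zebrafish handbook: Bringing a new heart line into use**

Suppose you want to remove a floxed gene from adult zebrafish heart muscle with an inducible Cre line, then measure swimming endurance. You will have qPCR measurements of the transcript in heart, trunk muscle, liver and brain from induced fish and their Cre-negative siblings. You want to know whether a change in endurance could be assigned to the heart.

Look beyond those organs first. In mice, Ucp1-CreERT2 with Ai9 can label a few choroid plexus cells, a site qPCR panels can omit. Target deletion there remains unproven, and extra sites in your fish are only a possibility to check.

1. **Cross your exact line to a broadly expressed Cre reporter.** This can reveal candidates you would never have dissected, though it isn't proven to outperform qPCR.
2. **Match age, husbandry and induction.** Other conditions may give another pattern. Include Cre-negative and uninduced fish to assess background and leak.
3. **Survey organs widely and section positives.** Small structures are easily overlooked. Name every extra site when describing the line.
4. **Run genomic PCR for your recombined allele at those sites.** Reporters can recombine more readily than targets. Use several induced fish of each genotype, collect heart last to avoid carryover, and verify by dilution that detection reaches below the labelled fraction.
5. **Report both findings.** Without a product, state no detectable deletion alongside the reporter signal. If Cre-dependent deletion elsewhere could affect swimming, confirm with an independent driver before crediting the heart.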